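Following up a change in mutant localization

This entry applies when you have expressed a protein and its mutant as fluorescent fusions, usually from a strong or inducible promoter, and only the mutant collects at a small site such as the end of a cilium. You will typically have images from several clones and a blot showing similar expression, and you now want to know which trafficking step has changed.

1. Look up whether your fluorescent protein is monomeric. Weak self-association may trap a fusion at local concentrations that only the mutant reaches. An identically tagged wild type, equal blots and extra clones cannot reveal this.
2. **Remake both proteins with an unrelated monomeric tag before studying mechanism.** Preserve the promoter, linker and fusion position so that only the tag differs.
3. Match expression across the four constructs and verify the new wild type's activity, because a damaged fusion is a poor reference.
4. Take base-to-tip profiles and compute (tip − background)/(shaft − background) using mean intensities. One means no enrichment. Judge differences against clone variation.
5. Image a transport marker in another color to see whether the machinery accumulates too, and use kymographs to check co-movement.
6. Model only what survives retagging, and report the rest as likely artifact. Either tag could mislead, so resolve conflicts by staining the untagged mutant, ideally at native expression.

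Evidence for this artifact is limited, and its frequency and cause are unsettled. Step 2 checks your own case.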